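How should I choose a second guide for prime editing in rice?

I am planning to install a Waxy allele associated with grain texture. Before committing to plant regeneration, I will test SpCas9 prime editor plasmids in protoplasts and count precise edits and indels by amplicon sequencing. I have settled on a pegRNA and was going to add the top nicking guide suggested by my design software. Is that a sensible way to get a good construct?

Most people take the software's top guide, but the usual search covers only NGG PAMs and can miss a useful candidate. You may end up with no second guide, or a PE3 guide that also nicks unedited DNA and risks extra indels.

Look at NAG too. SpCas9 recognizes it only weakly, but in a mouse cell line an edit-matching (PE3b) guide at NAG raises editing roughly 1.4-fold over no nicking guide, with indels far below 1%. That holds for at least one site, with plasmid delivery and silent changes beside the edit. It gives you a reason to try one in rice, and your protoplasts will tell you whether it helps.

1. Search the fully edited Waxy sequence for guides that overlap the edit and nick the strand opposite the pegRNA's nick. Accept NGG and NAG, and screen these with your NGG PE3 candidates.
2. Compare the NAG guide, your best NGG guide and a non-targeting guide in triplicate transfections. This is the step that matters most, so keep the editor, pegRNA and total guide quantity the same throughout.
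3. Sequence all three groups plus untreated protoplasts, which reveal background errors. Score precise edits and indels separately.
4. Reject anything with more indels than you can accept, and rank the rest by precise editing. If the non-targeting guide leads, drop the second nick.
5. If the leader is clean but inefficient, dead guides are worth trying. These have 14–15-base spacers intended to bind without cutting. Screen positions about 30–60 bases from the pegRNA on both strands. The best offer roughly 1.2- to 2-fold gains in other systems, at the price of a third guide and a screen per target.
6. Recount indels after adding one, since these short guides can still direct cleavage of purified DNA. Recount them under stable expression in callus as well.

Take the construct with the most precise edits and acceptable indels into regeneration.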